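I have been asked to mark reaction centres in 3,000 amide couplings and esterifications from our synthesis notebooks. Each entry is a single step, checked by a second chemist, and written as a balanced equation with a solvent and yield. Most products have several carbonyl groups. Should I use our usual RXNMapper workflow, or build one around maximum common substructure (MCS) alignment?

Transcription errors would be most people's worry, but every entry has had a second reader.

What catches my eye is that software must decide where each product atom came from, with several similar oxygens to choose among. On metabolism records, RXNMapper gives fewer exact labels than MCS and many more partly correct ones. The probable reason is that those records omit co-reactants, so an existing oxygen gets assigned to a newly added group and bond changes are invented.

That requires a product atom with no source on the left. Our equations are balanced, so every atom has one. Synthetic reactions with their reactants written out are also the job RXNMapper was built for, and its poor ranking on metabolite pairs does not carry over. I will run the usual workflow on the full equations and mark the atoms whose bonding changes.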